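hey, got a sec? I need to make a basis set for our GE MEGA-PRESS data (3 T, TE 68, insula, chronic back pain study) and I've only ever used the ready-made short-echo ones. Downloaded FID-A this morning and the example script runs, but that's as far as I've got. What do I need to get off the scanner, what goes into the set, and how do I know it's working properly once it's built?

You'll need to simulate edit-ON and edit-OFF spectra for each metabolite with your sequence's pulses and timings, then subtract them. First check Osprey's GE MEGA-PRESS set or MRSCloud, though, because either saves you the job if it matches your sequence. Gannet needs no basis set if GABA+ and Glx are enough.

From the scanner, get a P-file, the sequence name and version, exact frequency, spectral width and number of points. Ask your physicist or GE contact for the refocusing and editing waveforms, their durations and the pulse spacings, including TE1 and TE2. Editing is typically 14 to 16 ms pulses at 1.9 and 7.46 ppm, but confirm yours, and don't assume FID-A's example timings suit GE.

Start from run_simMegaPressShaped.m, since ideal pulses miss the editing lost at the voxel edges. Debug with GABA on an 8 by 8 grid, then use about 20 by 20 or finer, extending beyond the voxel. Keep the linewidth around 1 to 2 Hz and the scaling identical throughout.

The difference set needs GABA, glutamate, glutamine, glutathione, NAA and NAAG. Add a co-edited macromolecule Gaussian at 3.0 ppm, 14 Hz wide at half maximum and scaled to two protons, and report its sum with GABA as GABA+. Model the 0.9 ppm macromolecule peak too. For OFF spectra, simulate your usual full metabolite list. For LCModel, export with io_writelcmraw, assemble with MakeBasis and fit with sptype set to mega-press-3.

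To check it, look for GABA's pseudo-doublet at 3.01 ppm, Glx near 3.75 and negative NAA at 2.01. Simulated creatine should cancel at 3.03. Then fit a phantom containing about 10 mM GABA at pH 7.2, allowing for small shifts at room temperature, and a few insula pilots. You want values that broadly track Gannet's. Plot the fitted components too, because flat residuals can mean GABA has broadened over an unrelated feature at 3.2 ppm, especially if macromolecules are omitted. Keep the baseline stiff so it doesn't rise into the peak, and prefer a fit where neither GABA nor the macromolecule component covers 3.2 ppm, even if that leaves a residual bump. An inverted set means reversed subtraction, while a twofold error usually means summing versus averaging. Once it passes, use that same set for all patients and controls.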